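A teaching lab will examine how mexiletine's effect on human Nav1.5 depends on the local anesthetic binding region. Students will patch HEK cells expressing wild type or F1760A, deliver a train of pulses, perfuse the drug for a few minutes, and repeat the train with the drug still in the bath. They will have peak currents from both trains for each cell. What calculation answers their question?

F1760A alone misleads when the outcome is increased current after a day of mexiletine and washout, which survives that mutation but is lost in Y1767A. These students record within minutes with drug present, so they are measuring acute block, for which F1760 remains the standard residue.

Current falls in proportion to the channels blocked. For matching pulses in each cell, it follows that:

Fractional block = 1 − (peak with drug ÷ peak before drug).

Less block in F1760A shows that the residue matters. The students should compare this fraction between their two constructs as planned.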